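To learn which amino acid an enzyme domain activates, biochemists often follow radioactive pyrophosphate into ATP. The label gets there only if the reaction also runs backwards. A working domain can give no counts, probably because it barely reverses, yet prove active when its forward product is trapped.

Any test that demands something beyond the activity of interest can return such false negatives. Keep that in mind when booking our imager.

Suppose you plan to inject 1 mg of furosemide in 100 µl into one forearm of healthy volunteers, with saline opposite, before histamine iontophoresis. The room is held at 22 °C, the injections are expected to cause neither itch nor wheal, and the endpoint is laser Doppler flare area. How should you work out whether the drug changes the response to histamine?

Your only assurance that the pretreatment is quiet comes from signs that need more than widened vessels. Just as the label needs reversal, itch needs perception and a wheal needs fluid leakage. Blood flow can rise without either, possibly through unfelt nerve activity or direct action on vessels. You could then mistake the drug's flare for sensitisation to histamine.

Allow for about 3 cm² of flare from saline alone, and another 3–4 cm² from this dose. Results differ between laboratories, so check in your own volunteers. Book sessions for each injection without histamine, scanning about 25 cm² beforehand and every minute for ten minutes. Take flare as the contiguous area above the baseline mean plus two standard deviations. Then subtract the drug's excess over saline without histamine from its excess with histamine, at matching times, remembering that overlapping flares may not add linearly.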